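An error bar reflects only what was allowed to vary. When every repeat inherits the same subject or scoring rule, a result can be highly repeatable and still depend on that inheritance.

Researchers who match layers of an artificial neural network to hearing regions of the brain find much the same best layer in different listeners. Yet another comparison metric can pick another layer, because one metric reweights the network's features and the other does not.

Immunologists can measure the potency of antibodies from one rabbit cohort reproducibly, yet obtain a different value from a second cohort given the identical vaccine. Nobody knows why, and remeasuring the first sera gives no warning.

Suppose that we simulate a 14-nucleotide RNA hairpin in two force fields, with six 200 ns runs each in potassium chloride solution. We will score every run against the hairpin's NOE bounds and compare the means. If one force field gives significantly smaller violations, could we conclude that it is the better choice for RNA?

The hairpin is our single cohort, and NOE violation our single metric. Among proteins, differences between molecules can outweigh those between force fields, and metrics often trade off. We should suspect the same of RNA, in which case the test overstates how secure the ranking is. Repeating it on unrelated folds and other observables would show whether this is so.

Even the claim about this hairpin needs rescoring, since an NOE averages over conformations that separate runs may sample unevenly. Pool the runs as R = [mean(r^−p)]^(−1/p) over all frames, with p = 6 for windows much longer than the tumbling time, and only then subtract the bounds. Check the assignments wherever large violations gather on one nucleotide. That establishes which ensemble better fits these restraints. For a recommendation about RNA, simulate many diverse molecules in triplicate, add J-couplings and base-pair hydrogen bonds, and fit mixed-effects models with force field fixed and molecule random.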